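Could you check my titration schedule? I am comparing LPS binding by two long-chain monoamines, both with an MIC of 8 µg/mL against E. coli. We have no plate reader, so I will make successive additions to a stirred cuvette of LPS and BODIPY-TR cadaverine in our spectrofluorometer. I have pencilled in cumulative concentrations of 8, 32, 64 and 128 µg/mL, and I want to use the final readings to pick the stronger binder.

Change the cumulative concentrations to 1, 2, 4 and 8 µg/mL. Compounds like yours can release much of the probe at a quarter of the MIC, while fluorescence can fall from about twice the MIC. Your final readings could therefore favor the weaker binder.

The probable reason is that freed probe gathers in mixed amine–LPS micelles and quenches itself, which a cuvette does nothing to prevent. The fall can start below the amine's own critical micelle concentration, in a clear solution, and a blank without LPS can miss it.

That explanation is untested and the window rests on few compounds, so first take one cuvette stepwise to 32 µg/mL to find your peak. Keep LPS, probe, buffer and addition timing the same afterward, and correct for dilution.

Express each reading F as 100 × (F − F0)/(Fref − F0), where F0 is LPS plus probe and Fref is a matching cuvette with 60 µg/mL colistin. Report any points that decline beyond replicate error, but do not fit them. Compare the amines at equal molarity where both traces are still climbing.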